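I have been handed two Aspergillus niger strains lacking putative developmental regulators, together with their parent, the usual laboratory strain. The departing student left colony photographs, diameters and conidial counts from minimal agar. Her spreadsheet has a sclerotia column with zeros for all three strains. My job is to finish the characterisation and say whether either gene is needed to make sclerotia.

The parent's zero is what I need to fix first. This strain makes essentially no sclerotia on ordinary plates, so even a completely defective mutant would match it. I was about to write "not assessable", but the detergent Triton X-100 can induce plenty within a week.

I cannot just add it to her minimal recipe, because induction fails on both minimal and complete media. I need a separate set of plates.

1. I will make malt extract agar with 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 per litre, giving 1% (v/v). Matching plates without detergent will show whether either deletion produces sclerotia spontaneously.
2. I want colonies from single spores, about 25–100 per 9 cm plate. Sparse plates are easier to count, so I will spread 100 µL at 250 conidia/mL.
3. Everything goes at 30°C. I will use darkness for consistency, although it is not known to be necessary.
4. On day 6 I will search the colony margins with the stereomicroscope. Each plate's score is the sclerotia on well-separated colonies divided by the number of those colonies. I will also note density and the fraction of colonies bearing any.
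5. A second look on day 14 will separate late from absent.
6. I will record colony size on Triton, since detergent sensitivity could pass for a developmental defect. The main diameter and conidial measurements stay on separate detergent-free plates.
7. I will do three independent runs and compare each mutant with the parent on the same batch.

The evidence is qualitative, so my parent must supply the expected counts and variance. If it stays bare, I will try 0, 0.05, 0.1, 0.5 and 1% Triton, and oatmeal agar too, before interpreting any mutant. The mechanism is unknown, so my conclusion will concern Triton-induced sclerotium formation only, with no claim about fertility.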